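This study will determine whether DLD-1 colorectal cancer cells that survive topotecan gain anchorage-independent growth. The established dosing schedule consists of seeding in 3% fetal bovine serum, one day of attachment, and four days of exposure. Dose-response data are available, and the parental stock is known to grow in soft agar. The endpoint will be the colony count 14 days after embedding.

Survivors will be judged against both serum-matched and full-serum parental controls. Five days in reduced serum can almost eliminate colony formation, even when the agar supplies 10%. A matched control alone could therefore overstate what survivors have gained, while a full-serum control alone could conceal the drug's effect.

1. Because this suppression is documented only qualitatively in one line, we will first plate untreated cells after five days in 3% or 10% serum. These counts will guide density and imaging. If preculture makes no difference, we will use only the 3% pair.

2. Otherwise, we will run vehicle and topotecan at both serum levels. Each level will apply from seeding, and paired arms will share identical attachment and recovery periods, since time in full serum might shift the baseline.

3. All cultures will be harvested identically into 10% serum and counted three times. Large, granular survivors will be retained, because this senescence-enriched fraction can outperform smaller cells in agar.

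4. Triplicate wells of a 96-well plate will receive 5,000 viable cells each, subject to the pilot, in 100 µL of 0.35% low-melting agarose over 50 µL of 1% agarose. Both layers will contain 10% serum.

5. Efficiency will equal colonies divided by viable cells plated. We will report topotecan minus vehicle efficiency at each serum level, avoiding fold changes because they are unstable near zero.

6. Full-serum vehicle wells will be examined first. Growth there, with little from viable 3% controls, will indicate a working assay and a suppressed baseline. If neither grows, we will investigate viability, the gel, and the line's competence.

7. Increases at both serum levels will support a broader gain. If survivors exceed only the 3% control, we will report increased growth under that condition, noting that topotecan may have preserved or restored an existing ability.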